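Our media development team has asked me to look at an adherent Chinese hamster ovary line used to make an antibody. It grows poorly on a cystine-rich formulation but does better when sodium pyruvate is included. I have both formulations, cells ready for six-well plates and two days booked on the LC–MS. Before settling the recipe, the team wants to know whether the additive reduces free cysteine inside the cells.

My habit would be to trap cysteine with N-ethylmaleimide (NEM). But pyruvate stores cysteine in a reversible adduct, 2MTDC, which empties as NEM consumes the free thiol. Even gentle capping could make both formulations look identical. I need uncapped extracts and a record made while the cells were alive: 1DC and 3GC, cysteine's permanent conjugates with triose phosphates.

I will seed three sets of wells, for plain extracts, capped extracts and cell volumes. My capping solvent will be 0.5 mM NEM and 2 mM ammonium formate in 80% methanol, pH 7. For standards, I will give 2.5 mM labelled cysteine an hour at 37°C with 1 mM dihydroxyacetone phosphate or, separately, glyceraldehyde-3-phosphate, then add ten volumes of capping solvent.

After two ice-cold saline rinses on ice, each extraction well gets scraped into 500 µL of plain 80% methanol or capping solvent. I will spin for five minutes at 17,000 × g and 4°C, vacuum-dry 350 µL, and redissolve in 40 µL of 80% methanol per µL of cells. After vortexing and respinning, I must set some aside for 2MTDC before spiking equally with standards, since those contain NEM.

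On HILIC I will follow the conjugates at m/z 192.0336 and 2MTDC at 190.0180 in negative mode, and Cys–NEM at 247.0747 in positive mode. Retention and fragments must match my standards to exclude carboxyethylcysteine. My result is each conjugate-to-standard ratio relative to pyruvate-free cultures. Falling conjugates with rising 2MTDC and no loss of Cys–NEM would mean sequestration, provided triose phosphates and export into the medium are unchanged.

I cannot assume this transfers from cancer cells, where the support is itself indirect. I will check for a rise over 50–800 µM cystine and a drop with 0.5 µM erastin. The team will get relative, time-accumulated changes, with no concentrations.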